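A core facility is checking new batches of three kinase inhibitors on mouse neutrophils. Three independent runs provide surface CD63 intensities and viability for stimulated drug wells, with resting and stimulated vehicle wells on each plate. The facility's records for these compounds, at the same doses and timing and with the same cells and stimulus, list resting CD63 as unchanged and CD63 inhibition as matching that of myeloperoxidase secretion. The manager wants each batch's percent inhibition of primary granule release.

Use the CD63 values with the shared vehicle controls on each plate. The calculation follows from how the signal builds up.

A resting cell displays some amount of CD63, called B. Stimulation adds an amount R, so the stimulated vehicle well reads V = B + R. If a drug prevents a fraction f of that addition and leaves B alone, its well reads T = B + (1 − f)R. Subtracting gives V − T = fR. Since R = V − B, it follows that:

Percent inhibition = 100 × (V − T)/(V − B).

Reading this as inhibition of release can fail with uncharacterized treatments. Other vesicles also supply CD63, so blocking certain pathways can leave about half the signal with no cargo being released. Disturbed kinase signaling can also lower B. Such treatments call for a cargo assay and their own unstimulated wells.

Here, the records settle both points for these very compounds and conditions. B is common to all wells, and f tracks myeloperoxidase inhibition. The existing data are therefore sufficient.

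1. Gate on live, single neutrophils, and set aside any batch that proves toxic.
2. Extract the same CD63 intensity statistic that the facility's records use.
3. On each plate, average the resting vehicle wells to obtain B and the stimulated vehicle wells to obtain V. Confirm that they are clearly separated.
4. Average each batch's wells to obtain T, and apply the formula using that plate's controls.
5. Report the mean and spread over the three runs, regarding batches that differ only within noise as equivalent.

The manager can take these values as inhibition of primary granule release. The two assumptions would need checking again if the facility introduced a different compound, stimulus or exposure.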